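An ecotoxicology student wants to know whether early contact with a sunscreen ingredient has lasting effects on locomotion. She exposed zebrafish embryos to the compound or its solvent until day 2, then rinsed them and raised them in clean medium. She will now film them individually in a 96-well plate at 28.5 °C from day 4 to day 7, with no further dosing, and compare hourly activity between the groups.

Such activity traces come from software that detects each larva's movement between video frames. Every animal spends days in well under a milliliter, so its trace can reflect changes in that water as well as its earlier exposure.

**1. Why is replacing lost water each morning insufficient?**

It corrects salinity only after it has drifted. Losing a fraction f multiplies concentration by 1/(1 − f), so a 10% loss raises it about 11%. Refilling reverses that suddenly and disturbs the larvae.

**2. What should she do instead?**

She should fill to rim level, dry the rims, and press clear qPCR film around every well, leaving it until the end. Despite the apparent oxygen risk, larvae of this age tolerate sealing. She should load extras and exclude wells with bubbles, which can disrupt tracking, or leaks.

**3. How can she tell whether it worked?**

Solvent controls should remain rhythmic, with strong daytime activity through day 7. Sealed larvae reportedly behave more robustly, but the gain is unmeasured and salinity is only the likely explanation. If activity fades, she should check health, temperature, and the seal, then compare sealed and refilled siblings.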